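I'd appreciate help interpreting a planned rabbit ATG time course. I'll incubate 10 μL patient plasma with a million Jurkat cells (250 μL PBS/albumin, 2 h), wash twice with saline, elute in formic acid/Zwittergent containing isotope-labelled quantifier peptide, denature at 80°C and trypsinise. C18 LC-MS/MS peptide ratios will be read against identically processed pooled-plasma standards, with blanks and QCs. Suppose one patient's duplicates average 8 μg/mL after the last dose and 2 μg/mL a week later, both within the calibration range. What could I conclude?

Your instrument responds to a rabbit IgG peptide recovered from washed Jurkat cells, so consider what else could change that signal. Residual plasma, albumin or Zwittergent could suppress ionisation, but the labelled peptide co-elutes and is suppressed equally, preserving the ratio. To mimic your decline, suppression would have to affect the two forms differently by fourfold. With washed cells, matched standards and both readings in range, that is implausible.

Nonbinding rabbit IgG would give the same peptide if carried through. However, two washes leaving roughly 5% of the liquid at each removal would retain far below 1% of it in solution, and Jurkat cells offer little Fc-mediated capture. If no cell-binding ATG were present, you should see readings near the blank, since human IgG does not supply a rabbit-specific peptide.

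You can conclude that this patient's circulating Jurkat-binding, or active, ATG fell by about 75% over the week, in units of your ATG calibrator. If the decline was first-order, that is an apparent half-life of 3.5 days. Two points cannot establish the curve's shape or separate elimination from distribution and target binding, and total rabbit IgG may fall more slowly.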